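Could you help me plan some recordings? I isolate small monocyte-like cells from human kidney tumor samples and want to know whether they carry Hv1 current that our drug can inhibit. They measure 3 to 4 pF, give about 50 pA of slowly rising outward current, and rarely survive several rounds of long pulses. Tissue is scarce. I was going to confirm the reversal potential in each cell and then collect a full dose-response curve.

Traces like yours arise when a small channel current adds to a comparable current through the seal. During the tiny tail, that leak pulls reversal toward zero, so your confirmation step could reject cells that really have Hv1.

Use two-second ramps from −60 to +150 mV instead, holding at −80 mV and repeating every 10–15 seconds. Buffer impermeant solutions strongly, to pH 6.2 internally and 7.4 externally. Subtract from each trace its own straight-line fit over −60 to −30 mV, then measure near +145 mV. These settings come from mouse cells, and human channels may open earlier, so move the fitting window more negative if it curves.

Accept stable cells whose current clearly exceeds subtraction error and falls reversibly at bath pH 6.4, 6.2 and 5.7. Test only one or two doses each at 7.4, reporting plateau current over baseline against time-matched vehicle. End with 200 µM ClGBI, which should block most of it.

Use transfected cells to check whether the drug shifts gating or internal pH, since either could resemble block.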